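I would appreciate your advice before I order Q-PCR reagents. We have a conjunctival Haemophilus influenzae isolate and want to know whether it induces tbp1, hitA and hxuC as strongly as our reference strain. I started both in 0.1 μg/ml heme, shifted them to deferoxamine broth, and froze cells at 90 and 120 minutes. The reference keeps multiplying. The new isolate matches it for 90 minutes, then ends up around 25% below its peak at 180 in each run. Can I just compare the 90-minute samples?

This pattern probably develops because H. influenzae, which cannot make heme from scratch, lives on reserves carried over from the seed. A sensitive strain keeps dividing as those reserves dwindle, and its RNA can be too inconsistent for Q-PCR by the time counts crest. Your modest decline is therefore a warning about the 90-minute samples as well. Correct the seed before comparing anything.

1. Seed each strain for two hours at 37°C in brain heart infusion containing 10 μg/ml NAD and 0.1, 0.5, 1 or 2 μg/ml heme. Your isolate may well need about 2, though that requires confirmation.
2. Wash the cells once with phosphate-buffered saline containing 0.1% gelatin. Transfer about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine but no added heme. Set up replete controls alongside.
3. Plate every 30 minutes through 180 minutes. If a condition shows any repeatable drop, distrust its earlier harvests too.
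4. Measure total RNA and target transcript yields in independent cultures at both 90 and 120 minutes. Do not skip the earlier time. This failure has only been described qualitatively, and counts cannot tell you its onset or severity.
5. Check that all three targets climb during depletion and drop once you restore iron and heme, with ompP2 unchanged. Subtract gyrA Ct from target Ct to obtain ΔCt, then subtract replete ΔCt from depleted ΔCt to obtain ΔΔCt. Induction is 2^(−ΔΔCt) and should be at least severalfold.
6. For each strain, identify the lowest seed concentration that delivers lasting viability, repeatable RNA and clear regulation.

Your reference may need no extra heme when studied alone. For this comparison, however, give both strains the same concentration, one that both tolerate. A richer seed may soften starvation and reduce secondary stress responses, so unequal seeds would leave you unable to separate a strain difference from a treatment difference.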